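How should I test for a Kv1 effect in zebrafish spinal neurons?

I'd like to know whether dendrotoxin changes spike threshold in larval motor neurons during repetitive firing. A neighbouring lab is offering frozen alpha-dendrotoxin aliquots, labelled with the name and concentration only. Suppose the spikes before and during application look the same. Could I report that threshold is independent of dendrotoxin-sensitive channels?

With undated tubes, that result would be inconclusive. Frozen dendrotoxin appears to weaken over weeks even when properly prepared. That experience comes from mouse cerebellar slices, where deep nuclear neurons normally shift threshold by only about 1.5 to 4 mV on average and a partial response can pass for none. Don't use those figures as targets for fish.

Dissolve your own toxin, date it, and aim to finish in about four weeks. With fast synaptic transmission blocked, average at least 50 spikes before and during application in each cell, using steady current to match the voltage between spikes. Before trusting the borrowed tubes, compare them with fresh toxin on a known response, using several interleaved preparations for each under identical conditions.

Is that sure to work? You can rely on the reasoning that weak blocker understates the channels' role and that extra cells won't correct it. Repeating a null with fresh toxin is the first thing to try, but it may give another null, because the channels may really contribute little. If your toxin produces a full known response and your measurements exclude a meaningful shift, report the negative finding.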